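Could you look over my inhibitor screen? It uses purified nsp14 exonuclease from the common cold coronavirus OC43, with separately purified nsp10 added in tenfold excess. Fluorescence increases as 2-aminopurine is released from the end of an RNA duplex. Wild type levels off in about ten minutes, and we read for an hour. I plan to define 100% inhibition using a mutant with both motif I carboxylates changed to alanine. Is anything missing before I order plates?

Define complete inhibition with RNA lacking enzyme, and treat the mutant as a sample. Labs disagree about whether the equivalent SARS-CoV-2 mutant, D90A/E92A, retains activity with nsp10, so you need to check yours.

Your long read would magnify any residual activity, because the mutant would keep working after wild type finishes. Its conversion is roughly 1 − exp(−3rt/T), where r is its relative rate, t is elapsed time, and T is the time wild type takes to reach 95%. A hypothetical mutant with 5% activity would consume over half your RNA in an hour.

Run this pilot first.

1. At matched concentrations, record RNA with buffer, with nsp10 alone, with each nsp14 alone, and with each mixture for the full hour.
2. If the mutant rises only with nsp10, that supports intrinsic catalysis, although wild-type carryover remains possible. A comparable rise from one component suggests contamination.
3. Check the same preparation by FRET or on a gel.

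Then score compounds from early linear slopes, before the uninhibited wells run short of substrate.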